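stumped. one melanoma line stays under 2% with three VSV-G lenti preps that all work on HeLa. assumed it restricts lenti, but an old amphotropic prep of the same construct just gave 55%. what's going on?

Most likely it's an entry block, with too little surface LDL receptor for VSV-G. Amphotropic envelope uses PiT2 instead, and 55% with the same construct argues strongly against general lentiviral restriction.

- I'd simply make fresh amphotropic (4070A) virus. It's more fragile than VSV-G, so concentrate it gently and freeze single-use aliquots.
- To check the cause, stain for surface LDLR alongside HeLa, detaching with EDTA. If it's low, a day in lipoprotein-deficient serum or transient LDLR expression may rescue VSV-G.
- If LDLR is normal, suspect an endosomal block such as IFITM3, to which amphotropic entry is much less sensitive. The same envelope swap gets around it.

Titrate the new prep on the melanoma line itself, with 4 to 8 µg/ml polybrene, since HeLa titres won't predict the dose.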